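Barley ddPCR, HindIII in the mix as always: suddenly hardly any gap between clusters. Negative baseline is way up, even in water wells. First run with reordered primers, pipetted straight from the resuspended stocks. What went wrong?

You've most likely added far too much primer. Resuspended stocks are usually 100 µM, so if your recipe assumes a 10 µM working dilution, you've used ten times the usual amount. Assuming this is EvaGreen, the dye fluoresces with excess primers and their dimers in every droplet, lifting the negatives towards the positives. Seeing it in the water wells points away from your barley DNA or its digestion.

Check the nanomoles on each tube against the volume you added, since 10 µL per nanomole gives 100 µM. Then make fresh working dilutions and return to your validated concentration, typically about 100 nM of each primer for EvaGreen. A mix containing both primers at 2 µM is convenient, as 1.1 µL in a 22 µL reaction gives exactly that.

For the quickest test, run water and a known good barley sample with the new primers at 100 nM, the new primers as you just used them, and the old primers if any remain. Keep the supermix and cycling the same. If the baseline drops with dilution, you have your answer. If the gap is still narrow, try 50, 100 and 150 nM across an annealing gradient of about 55 to 63 °C.

If the old primers work but the correctly diluted new ones don't, compare the ordered sequences with the originals and check the stock concentration by absorbance, then ask for a resynthesis if both are right. If both sets look bad, try fresh water and supermix. A separate positive cluster in the water wells would suggest contamination or amplified dimers.

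If this is actually a probe assay, excess primer alone shouldn't raise the baseline much. In that case, check whether the probe also went in undiluted or has degraded, and try a fresh aliquot at 250 nM with 900 nM primers.

I'd rerun the affected samples, because moving the threshold won't give trustworthy counts with so little separation.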